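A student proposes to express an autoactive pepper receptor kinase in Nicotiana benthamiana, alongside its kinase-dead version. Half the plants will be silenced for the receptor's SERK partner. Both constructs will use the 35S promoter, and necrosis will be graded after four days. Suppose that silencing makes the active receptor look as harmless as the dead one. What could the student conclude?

The design judges one function by a change that may reach several. When functions depend on shared machinery, they tend to fail together, and the one being watched takes all the blame. Protein engineers face a comparable difficulty with herpes glycoprotein B. Helix-breaking substitutions aimed at its spent form also disfavour its native closed form, probably because both contain a straight central helix.

Here the shared machinery is the partner, which might sustain the receptor's abundance as well as its activity. A healthy leaf could simply contain too little receptor, and be misread as proof of blocked signalling.

The two harmless treatments need not be equivalent. Kinase inactivation raises the level of the receptor SOBIR1, while silencing its partner BAK1/SERK3 lowers it. For the pepper receptor, the direction must be measured, by immunoprecipitating from equal total protein before collapse. The student should also compare wild-type and dominant-negative partners in unsilenced plants, equalise receptor levels, and look for reductions in both necrosis and phosphorylation per unit of receptor.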